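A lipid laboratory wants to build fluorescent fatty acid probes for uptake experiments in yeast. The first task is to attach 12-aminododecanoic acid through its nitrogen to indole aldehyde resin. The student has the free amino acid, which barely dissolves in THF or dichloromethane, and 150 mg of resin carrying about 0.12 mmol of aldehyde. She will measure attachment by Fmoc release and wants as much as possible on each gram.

**1. Which solvent and drying agent should she choose, and why?**

She should use reductive amination in 3:2 acetic acid/methanol, forming the imine over a large excess of 3 Å molecular sieves. The acid dissolves the amino acid, and with excess amine the reaction proceeds despite protonation. Trimethyl orthoformate looks like the natural drying agent for an acidic mixture, but she should expect only about a third as much loading from it.

**2. What does she do at the bench?**

She dissolves 20 equivalents of amino acid completely in 7.5 mL of glacial acetic acid and adds this to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. She shakes the mixture horizontally in a 50 mL polypropylene tube for 18 hours at 37 °C.

Before reducing, she decants the resin from the sieves, reusing the supernatant to rinse out stragglers. She adds 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol to the suspension and stirs for 18 hours at room temperature. Hydrogen evolves and HCN can form, so she vents the tube in a fume hood and treats the liquids as cyanide waste.

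She washes away sieve dust with methanol and dries the resin to constant weight. After swelling it in DMF, she applies Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours, then washes with DMF, methanol and plenty of dichloromethane. She protects the carboxyl with trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, washes and dries. One hour in acetic acid/methanol/triisopropylsilane (80:15:5) frees it when needed.

**3. How does she know how well it worked?**

She treats a weighed sample with piperidine and reads the absorbance, A, at 301 nm in a 1 cm cell. Loading in mmol/g is A × volume (mL) × dilution factor / (7.8 × mass in mg). The threefold advantage rests on limited evidence and may vary with chain length, so she can check it by running a small portion with each drying agent.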